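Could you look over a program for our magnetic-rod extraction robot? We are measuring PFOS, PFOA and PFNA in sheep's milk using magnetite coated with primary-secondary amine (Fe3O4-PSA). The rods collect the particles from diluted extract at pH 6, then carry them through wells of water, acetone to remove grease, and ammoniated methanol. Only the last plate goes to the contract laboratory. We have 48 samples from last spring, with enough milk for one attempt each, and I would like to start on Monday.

Send the acetone to the PFAS laboratory, and make that well your elution step. Your program assumes the particles behave like a weak anion-exchange cartridge, which holds PFAS through organic washes until base is added. On Fe3O4-PSA, plain acetone releases long-chain PFAS in about 30 seconds, whether a hand or a robot moves the particles. Your last plate would probably hold only the remainder and could read falsely negative.

Deal with the grease before loading instead:

1. Add isotope-labelled standards to 2 g of milk. Extract with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride.
2. Centrifuge, hold the supernatant at −20 °C for an hour, and filter off the fat and protein.
3. Dilute 1 mL twentyfold with water and adjust to pH 6, since the coating loses its positive charge near pH 8.
4. Vortex with 20 mg of particles for ten minutes and collect them magnetically. Extra sorbent or time can reduce recovery.
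5. Sonicate in 2 mL of acetone for 30 seconds, off the robot if necessary, and remove the particles.
6. Evaporate the acetone almost to dryness under nitrogen and redissolve in 200 µL of methanol. Ship in polypropylene vials with no PTFE liners or other fluoropolymers.

The evidence comes from one laboratory's particles, and the split between successive washes is inferred. Before Monday, therefore, run blanks, unspiked milk and spiked milk through the robot and measure every fraction. For this check, add the labelled standards after elution, because earlier addition corrects for losses and conceals them. Each fraction's absolute recovery is 100 × (amount found − unspiked amount) / amount added, allowing for the aliquot taken.

Commit the spring samples once the finished method gives corrected recoveries of 70–120% with relative standard deviations below 20%.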